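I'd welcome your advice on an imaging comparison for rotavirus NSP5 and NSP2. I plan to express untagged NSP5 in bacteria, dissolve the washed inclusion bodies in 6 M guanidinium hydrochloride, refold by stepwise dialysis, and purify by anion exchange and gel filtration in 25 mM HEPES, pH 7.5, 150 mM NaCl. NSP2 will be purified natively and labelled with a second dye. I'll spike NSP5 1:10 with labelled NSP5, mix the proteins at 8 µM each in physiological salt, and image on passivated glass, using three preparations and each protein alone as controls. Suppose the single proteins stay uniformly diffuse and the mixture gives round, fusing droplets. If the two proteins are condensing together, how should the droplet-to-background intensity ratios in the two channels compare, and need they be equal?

After subtracting the camera offset, each channel's ratio approximates that protein's concentration inside the droplets divided by its concentration outside. Dye brightness and labelled fraction largely cancel, so the 1:10 spike doesn't bias the comparison. Each protein partitions according to its own interactions, and equal starting concentrations don't force equal composition in the dense phase.

Could something carried through refolding be driving the droplets? Appreciable aggregate should show as puncta with NSP5 alone, and wouldn't explain round, fusing droplets. Nucleic acid could engage NSP2, but enough would have to survive inclusion-body washing, 6 M guanidinium, anion exchange and gel filtration. That is unlikely, and your routine A260/A280 reading would reveal substantial carry-over.

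Both ratios should therefore be clearly above 1 in the same droplets, while each protein alone stays uniform. They need not be equal. Ratios of, say, 20 for NSP5 and 8 for NSP2 would fit co-condensation perfectly well, and would simply mean that NSP5 partitions more strongly.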